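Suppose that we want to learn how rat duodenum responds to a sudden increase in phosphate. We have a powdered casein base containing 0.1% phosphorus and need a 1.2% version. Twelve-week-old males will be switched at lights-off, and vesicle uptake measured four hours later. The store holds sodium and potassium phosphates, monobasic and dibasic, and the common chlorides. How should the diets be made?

The substance of interest cannot be added on its own. Whenever a treatment needs a vehicle, an untreated control leaves the vehicle's effects to be counted as the treatment's. In fly larvae, the Gal4 driver used to express a gene in muscle can itself alter synaptic responses, by an unknown route, and comparison with wild type blames the gene.

Phosphate's vehicle is a salt, which brings cations and sets acidity. A dihydrogen salt alone would add about 280 mmol of acid per kilogram, unmatched by any sodium chloride control. Such diets can raise duodenal and jejunal uptake, suggesting that phosphate stimulates its own absorption. The jejunal rise has not been reproduced at matched pH, although acidity is an unproven cause and laboratories report mixed results.

Therefore blend the salts, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure both finished diets in identical water slurries and adjust to pH 7.2. Balance sodium and potassium, since the blend supplies nearly 2% potassium. Check urine pH and blood bicarbonate, because equal food pH need not mean equal acid load. If uptake rises, compare base, blended and acidic diets side by side before crediting phosphate.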